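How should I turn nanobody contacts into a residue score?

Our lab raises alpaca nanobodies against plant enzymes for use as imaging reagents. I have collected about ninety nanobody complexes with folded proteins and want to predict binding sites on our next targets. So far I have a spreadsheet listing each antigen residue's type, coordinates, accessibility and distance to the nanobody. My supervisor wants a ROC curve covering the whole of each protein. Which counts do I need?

You need two sets of amino acid counts. One comes from rows within 4 Å of the nanobody, and the other comes from all remaining rows. Leave the accessibility column alone at this stage.

People often delete the buried rows because a nanobody cannot reach them. However, your ROC curve includes those residues, and the compositional difference between inside and outside supplies much of the usable signal. Deleting them leaves only the faint contrast between bound and unbound surface. Feeding accessibility back in later generally won't recover everything you lost.

Down-weight similar sequences, add pseudocounts, convert to frequencies, and take log(contact frequency/background frequency). Score each position by summing these values within Cα radius k on the nanobody-free assembly, with weight 1 − 0.8d/k at distance d. Start near 22 Å and tune between 4 and 28 Å. Blending in exposure afterwards should help slightly.

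Fit everything on training folds split by homology. This advice is less established for nanobodies than for conventional antibodies, so check both backgrounds on the same held-out families, keeping the full one unless it loses.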